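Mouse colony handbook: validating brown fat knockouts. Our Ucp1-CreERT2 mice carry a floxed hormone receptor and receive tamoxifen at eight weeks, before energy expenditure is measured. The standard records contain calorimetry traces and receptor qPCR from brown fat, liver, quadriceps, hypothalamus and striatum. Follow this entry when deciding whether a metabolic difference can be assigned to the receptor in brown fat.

1. Survey a tdTomato reporter cross before finalizing PCR tissues, matching age, dosing and housing temperature. Adding plausible organs still misses unexpected structures.
2. Section the brain with its choroid plexus intact. A few cells there can recombine even when hypothalamus, striatum and peripheral controls show unchanged mRNA.
3. Test labeled sites separately for receptor expression and deletion. The choroid plexus evidence is limited, and fluorescence does not prove gene loss.
4. Name the choroid plexus in your specificity statement and say whether you examined it, because two negative regions cannot clear the brain.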